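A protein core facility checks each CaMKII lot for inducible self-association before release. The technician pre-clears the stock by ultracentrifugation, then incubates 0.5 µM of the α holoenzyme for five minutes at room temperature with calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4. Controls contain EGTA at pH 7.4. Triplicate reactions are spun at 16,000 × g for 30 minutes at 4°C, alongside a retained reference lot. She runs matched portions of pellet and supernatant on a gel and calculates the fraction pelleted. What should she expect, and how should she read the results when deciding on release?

A sound lot should move substantially into the pellet under the inducing conditions and remain mostly soluble in EGTA at pH 7.4. Calcium-bound calmodulin opens the kinase subunits, and with nucleotide bound at mildly acidic pH they can make contacts between holoenzymes, building clusters large enough to sediment. The exact fraction will depend on buffer and handling, so the retained lot is a better guide than any predicted percentage.

The use of ADP is no defect. Self-association is supported by nucleotide binding without phosphate transfer, and leaving out ATP avoids autophosphorylation that could complicate the response. Nor should the spin bring down individual holoenzymes, which at roughly 600 to 700 kDa are far too small to sediment appreciably at 16,000 × g in half an hour. Aggregates already in the stock could mimic a response, but pre-clearing removes them, and any that form regardless of stimulus should also appear in the control pellet.

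The control differs in both calcium and pH, so it cannot separate their contributions, and acid-driven precipitation of damaged protein could in principle contribute. That would matter in a study of mechanism. For release, the question is whether the lot stays soluble at rest and responds like known good material, which this comparison addresses. Cooling during the spin and small losses of pellet affect the reference equally, while triplicates expose erratic handling. Calmodulin runs well below the roughly 50 kDa kinase band and will not confuse quantification.

The assay should therefore be run as described, with pellet divided by pellet plus supernatant as the readout. The lot passes if its control is low and its induced fraction matches the reference within the facility's usual variation. High control pelleting or weak induction beside a normal reference warrants holding it, whereas a failed reference invalidates the run. A pass certifies inducible self-association, without establishing catalytic activity.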